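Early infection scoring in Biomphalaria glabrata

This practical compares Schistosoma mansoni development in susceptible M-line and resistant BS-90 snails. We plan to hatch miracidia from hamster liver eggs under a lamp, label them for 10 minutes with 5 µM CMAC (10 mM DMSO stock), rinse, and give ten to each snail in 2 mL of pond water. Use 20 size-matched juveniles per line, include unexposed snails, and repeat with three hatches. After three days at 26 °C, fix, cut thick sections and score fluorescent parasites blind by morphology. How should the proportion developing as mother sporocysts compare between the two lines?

Let's follow the larvae into each snail. Miracidia penetrate both lines, shed their ciliated plates and begin transforming. In a compatible M-line snail, many settle in the head-foot as mother sporocysts. In BS-90, hemocytes encapsulate them and typically kill them within the first few days. Day three at 26 °C is therefore a sensible time to see the difference.

Could we be harming the larvae with the label? Diluting 10 mM stock to 5 µM leaves 0.05% DMSO, which is very little for a ten-minute exposure followed by a rinse. CMAC does react with cellular thiols, including glutathione, and sporocysts need antioxidant defences against hemocytes. But this is a brief, ordinary tracking dose, and both lines receive the same labelled batch. To erase the contrast, it would have to disable most larvae even in M-line snails, which is unlikely. Ten minutes also uses little of the several hours for which miracidia remain infective.

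We should also ask whether fluorescence gives us a fair count. Dead larvae may lose their signal, so we could miss some failures in BS-90 and inflate the developing fraction among those we find. However, that cannot make an encapsulated, degenerating larva look healthy, and we are scoring by morphology. Unexposed snails show us the tissue's autofluorescence, and recording sporocysts per ten miracidia offered gives us a denominator unaffected by lost remnants. This may alter the percentages, but it should not alter the ranking.

So we expect a much higher proportion of developing mother sporocysts in M-line snails. Many of the parasites found there should be intact and enlarging, with little host reaction, although not every miracidium will establish. In BS-90 we expect few or none to be developing, with most visible parasites rounded, encapsulated or disintegrating. We can run the practical as planned.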